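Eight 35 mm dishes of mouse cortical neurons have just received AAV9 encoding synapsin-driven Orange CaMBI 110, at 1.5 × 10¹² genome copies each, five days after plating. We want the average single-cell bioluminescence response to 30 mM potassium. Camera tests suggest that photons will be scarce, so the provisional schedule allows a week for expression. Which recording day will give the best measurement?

Start with what each cell contributes. Diffuse sensor produces light and reports calcium. Overexpressed Orange CaMBI 110 also forms puncta, and punctate cells fluoresce while giving little bioluminescence and no response.

Let f be the punctate fraction and r the response of a diffuse cell. Among N cells, only N(1 − f) are usable, and the mean response is approximately (1 − f)r + f × 0 = (1 − f)r. If half are punctate, the answer is halved. Waiting raises f, so the best day is the first with enough light.

At this dose, book day 4, because aggregation can be extensive by day 5. That timing rests on limited evidence, so count punctate cells at high magnification daily from day 3. Record when fluorescence is diffuse and a sister dish's bioluminescence rises with potassium. For backup, transduce other cultures later.

To recover r, exclude punctate cells before viewing responses, and report f. Gain photons with 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.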